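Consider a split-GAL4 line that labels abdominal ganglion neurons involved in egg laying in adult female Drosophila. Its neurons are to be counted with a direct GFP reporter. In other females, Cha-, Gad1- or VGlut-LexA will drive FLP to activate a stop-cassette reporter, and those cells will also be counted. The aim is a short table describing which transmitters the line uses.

The table should have four independent rows, one for the parent and one for each intersection, giving the mean count, standard deviation and number of females. Add the three intersection means and compare the total with the parent mean.

Dividing each row by the parent would assume that the intersections are subsets of the counted pattern. Yet in at least one split-GAL4 line in this ganglion, they total almost double the parent, and Cha alone roughly equals it. Division would make that line wholly cholinergic and mostly GABAergic at once. Even a total that fits cannot show that the same neurons were counted.

A fraction is better measured within the parent genotype. Stain about six ganglia per genotype for GFP, GABA (antibody at 1:100) and nuclei, image them identically, and count blind. Compare the summed intersections with the parent separately for GABA-positive and GABA-negative cells. Whatever that shows, quote only the parent's double-positive cells divided by all its GFP-positive cells.

For the egg-laying line as planned, publish the four counts without a percentage column or an "unassigned" row.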